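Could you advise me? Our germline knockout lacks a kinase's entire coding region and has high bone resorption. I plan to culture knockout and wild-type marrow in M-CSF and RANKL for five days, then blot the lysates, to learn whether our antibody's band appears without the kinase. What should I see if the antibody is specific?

Your cells come from unlike animals, and cells can retain the influence of their old surroundings. After body-wide deletion of salt-inducible kinases, marrow makes extra osteoclasts although deletion in culture does nothing detectable, so carry-over may explain everything. Such cultures can't establish that a gene acts within the lineage.

To mislead you, though, that influence must be able to change your answer. Your knockout precursors may well be primed, but no priming can make a protein whose coding region is gone.

Expect a band in the wild-type lane and none at that position in the knockout. Any band remaining there is something else. Harvest and differentiate as planned, and load equal protein.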